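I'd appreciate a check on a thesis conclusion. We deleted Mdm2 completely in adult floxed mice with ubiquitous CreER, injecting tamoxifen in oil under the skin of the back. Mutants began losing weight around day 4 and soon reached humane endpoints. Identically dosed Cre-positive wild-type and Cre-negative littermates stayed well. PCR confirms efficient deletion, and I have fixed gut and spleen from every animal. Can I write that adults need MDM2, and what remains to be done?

Yes, your data support that conclusion. Illness confined to mutants can mislead when a p53-sensitizing allele is induced with intraperitoneal tamoxifen in oil, because the abdominal injection and the mutation can combine to injure the gut. You injected under the skin, so there was no abdominal bolus. Rapid decline is also expected after complete Mdm2 loss by this route. You have no need for a route comparison.

Finish the analysis as usual:

1. Plot each animal's weight as a percentage of its starting value.
2. Draw Kaplan–Meier curves for time to humane endpoint and compare genotypes with a log-rank test.
3. Have the gut and spleen sections scored blind to genotype.
4. Stain for p53, p21 and cleaved caspase-3 to see whether p53 activation and apoptosis accompany any damage.
5. Report dose, vehicle, route, sex, endpoint criteria and deletion efficiency.

Your controls address tamoxifen and Cre toxicity. Keep the claim to the whole protein, since a deletion cannot show which of MDM2's individual activities is required.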